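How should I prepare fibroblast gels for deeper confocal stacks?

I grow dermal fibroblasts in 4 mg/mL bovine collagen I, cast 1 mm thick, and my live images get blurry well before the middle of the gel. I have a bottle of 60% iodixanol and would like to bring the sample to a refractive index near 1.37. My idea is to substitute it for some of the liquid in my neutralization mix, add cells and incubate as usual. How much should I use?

Let the collagen gel without any iodixanol, then soak in about 22% w/v afterward. Collagen solidifies by assembling into fibrils, and iodixanol inhibits that process. Even 3% can prevent gelation at 37°C, so expect your proposed mix to stay liquid. The protein is not denatured, and it can gel again once the iodixanol is dialyzed away.

Neutralize on ice at 1x salt, add cells suspended in plain medium, and cast. Give it 30–60 minutes at 37°C, until it is cloudy and stays put when tipped. Cover it with isotonic medium containing iodixanol. The index is roughly 1.335 + 0.0016 × percent iodixanol, which you can check by refractometer. Replace the overlay two or three times, allow around an hour for your thickness, and image in that same solution.

The effect on existing fibrils has not been established, so first compare untreated, soaked and premixed gels without cells. Judge them by tilting, because matching the index also removes cloudiness. Make sure the soaked gel lasts a whole session, then check that your fibroblasts survive and spread.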